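Anyone modelling gene circuits would naturally assume that enough repressor silences a promoter. Yet T7 promoters in E. coli keep working under saturating repressor, possibly because polymerase slips in after DNA replication. Stronger promoters leak more, so models with one shared background exaggerate repression.

Cancer biologists meet something similar in K78I, a "kinase-dead" version of the enzyme LKB1. It restores much of the normal gene expression in cells lacking LKB1, probably through leftover activity, so that expression wrongly seems to need no catalysis. In both cases, a reduction is mistaken for a zero.

**Exercise**

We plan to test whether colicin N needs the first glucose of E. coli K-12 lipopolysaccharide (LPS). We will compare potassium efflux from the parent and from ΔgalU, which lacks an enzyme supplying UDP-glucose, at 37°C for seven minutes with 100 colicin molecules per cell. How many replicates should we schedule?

**Solution**

The design removes something indirectly, and whatever survives such a removal can still drive a sensitive response. Like the repressor or the K78I substitution, the galU deletion probably leaves a remainder. A cell carries about a million LPS molecules, so even a hypothetical 1% with glucose would outnumber the colicin a hundredfold. In fact, ΔgalU releases potassium almost like its parent, and extra replicates would only lend confidence to the false conclusion that glucose hardly matters.

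A modeller can fit the leak, but you need different strains. Deleting the supplier is not equivalent to deleting the transferase that attaches the sugar. Add ΔwaaG, which lacks that transferase, and ΔwaaF, which blocks an earlier attachment. Neither responds under these conditions. Pilot them by efflux, since growth assays rate both ΔgalU and ΔwaaG partly sensitive. Then schedule at least three independent runs per strain, subtract untreated drift, and divide each initial slope by the parent's.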